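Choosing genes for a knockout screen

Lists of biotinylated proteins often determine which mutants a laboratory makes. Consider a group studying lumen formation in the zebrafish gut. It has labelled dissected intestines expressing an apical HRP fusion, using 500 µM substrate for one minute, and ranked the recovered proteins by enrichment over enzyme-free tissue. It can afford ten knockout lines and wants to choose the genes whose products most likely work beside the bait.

Peroxidase data record where radicals reacted, which in tissue can be mainly extracellular matrix micrometres from the enzyme. Such proteins still show enrichment over enzyme-free controls, so the ranking could misdirect the screen.

Before selecting genes, image bait and biotin across the gut wall. If they peak apart, lower substrate stepwise towards 10 µM, or shorten labelling to 15 seconds, until they coincide. Then regenerate the list. Each compartment and preparation requires its own titration. Support for this remedy is limited to imaging in flies, so check candidates' locations before making mutants.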